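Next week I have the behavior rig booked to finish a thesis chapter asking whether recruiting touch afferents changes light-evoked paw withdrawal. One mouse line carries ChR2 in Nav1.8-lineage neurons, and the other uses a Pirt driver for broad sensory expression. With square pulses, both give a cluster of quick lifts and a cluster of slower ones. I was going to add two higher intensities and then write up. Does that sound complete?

Spend the week comparing pulses with ramps. Brighter pulses still force a synchronous volley, whereas gradual recruitment may separate your lines sharply, although evidence is limited. Program intensity as Imax × t/15 s, with a single Imax giving withdrawal near 1–2 s in the faster line. Counterbalance the waveforms, collect at least seven ramps per mouse, and cut the light when the paw lifts. Retain nonresponses as censored. For every mouse, calculate median latency and SD/mean, then test both between lines. Erratic timing within an animal can itself be the difference.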